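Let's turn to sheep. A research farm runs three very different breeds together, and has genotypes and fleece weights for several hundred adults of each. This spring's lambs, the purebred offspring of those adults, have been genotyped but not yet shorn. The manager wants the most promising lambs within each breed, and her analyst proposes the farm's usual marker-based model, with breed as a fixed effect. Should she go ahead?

Ask whether the lambs' breeds appear in the training records. If we were ranking a fourth, unmeasured breed, fixed breed effects or principal components could spoil the order, and random validation would hide it. We would then start with only an intercept and test by holding out entire breeds. But these lambs' own breeds, indeed their parents, supply the records. So yes, she should keep the usual model and rank within breed. Results on such terms do vary between labs, so she should check the predictions against fleece weights at shearing.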